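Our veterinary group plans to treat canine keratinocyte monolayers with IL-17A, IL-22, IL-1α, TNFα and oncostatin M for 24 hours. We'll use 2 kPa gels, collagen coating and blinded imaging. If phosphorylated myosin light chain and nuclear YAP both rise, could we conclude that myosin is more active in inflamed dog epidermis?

You would be carrying a result between cells that are anchored differently. When a signal sits in different structures, one treatment can move it in opposite directions. Your cells all grip matrix, while upper epidermal cells depend on junctions, so you might report a gain where skin has a loss.

In human models, these cytokines raise myosin phosphorylation in monolayers, even on soft gels, but lower it in stratified epidermis within 24 hours, possibly because of that anchorage difference. Nuclear YAP and junction disruption appear in both, so neither tells you the direction.

For dogs this is a suspicion to test. Limit your claim to monolayers until you have treated stratified canine cultures or explants. Stain the phospho-Ser19 and phospho-Thr18/Ser19 forms, and compare each layer with untreated tissue at 24 hours.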